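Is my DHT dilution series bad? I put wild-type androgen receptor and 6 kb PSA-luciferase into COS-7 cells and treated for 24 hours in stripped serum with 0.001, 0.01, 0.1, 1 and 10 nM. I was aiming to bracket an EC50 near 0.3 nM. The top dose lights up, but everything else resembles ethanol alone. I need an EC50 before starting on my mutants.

Your dilutions may be fine. An EC50 of 0.3 nM is a reasonable guess from binding, but the promoter helps determine how much hormone transcription takes. With PSA in COS-7, nearly the whole response can lie above 1 nM. Reports from different labs disagree, so verify that on your own plates.

Use the same dilutions on PSA and on a reporter with two hormone response elements ahead of a TATA box. If the tandem construct responds at 1 nM and PSA responds at 10 nM, your flat wells probably reflect the promoter.

One responsive dose cannot give an EC50. Rerun with vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM, since 10 nM may fall short of the plateau. With c as concentration, fit:

fold = 1 + (maximum − 1) × c^n/(EC50^n + c^n).

Let n float, because fixing it at one allows at most a tenfold rise in baseline-subtracted signal per decade. Report the EC50 as specific to this promoter and these conditions. For testing mutants at low DHT, favor the tandem construct.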